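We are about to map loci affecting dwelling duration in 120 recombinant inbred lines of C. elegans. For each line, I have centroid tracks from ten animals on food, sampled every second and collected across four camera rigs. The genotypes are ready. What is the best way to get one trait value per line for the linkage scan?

Secure the bout boundaries first. Under Gaussian emissions, a hidden Markov model can end bouts at single outliers despite log transformation, so your trait could measure tracking quality.

Choose Student's t emissions (ν = 5) for speed and acceleration, whose correlation marks dwelling. Apply asinh(value/noise), calibrating each rig with an immobilized worm. Encode reversals (v₁·v₂ < 0) instead of noisy turning angles. Fit all lines together with tied covariance and switching fixed at 1/86,400 per frame, finishing with one unconstrained pass.

Average each line's per-animal mean durations, and check that peaks survive other penalties.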